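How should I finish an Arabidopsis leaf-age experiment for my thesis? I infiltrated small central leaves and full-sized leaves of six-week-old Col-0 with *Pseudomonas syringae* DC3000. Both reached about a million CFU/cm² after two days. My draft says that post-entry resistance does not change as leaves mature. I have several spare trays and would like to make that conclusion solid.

Use those trays to compare an existing coronatine-deficient (cor−) strain with its wild-type parent. Coronatine activates jasmonate signaling and dampens salicylic acid (SA) defenses inside the leaf, even when you bypass the stomata. This is probably why wild-type counts can be equal while cor− bacteria grow better in young leaves. More wild-type replicates will not fix that.

1. Use short-day plants five to seven weeks old. Take both ages from the same plants, choosing adult leaves beyond leaf ten.
2. Pick young leaves still dividing over more than half their area, which a cyclin B1 reporter can establish. Leaves that are merely expanding are intermediate. Mature leaves should be full-sized with no senescence.
3. Syringe-infiltrate each strain at OD600 0.0002 in 10 mM MgCl₂, and confirm that day-zero counts match.
4. At 48 hours, collect eight samples per age and strain, each pooling four discs from separate leaves. Run three independent experiments, adjusting replication to the effect size in a pilot.
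5. For each strain, calculate D = mean log₁₀ CFU/cm² in young leaves minus that in mature leaves, with a confidence interval. Treat cor− as the primary comparison, and test the age × strain interaction.
6. As an independent check, spray other plants with water or 50 µM benzothiadiazole, an SA analogue, and measure PR1 expression after 24 hours. Mature leaves should respond more strongly.

A positive D for cor− and a near-zero D for wild type indicates that mature leaves have extra resistance which the wild type overcomes. SA suppression remains an unproven explanation, and the age difference can persist without NPR1, so avoid crediting that pathway alone.

Results differ among labs, so see whether your pilot shows the pattern. For now, your draft should say only that wild-type DC3000 grew equally at both ages.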